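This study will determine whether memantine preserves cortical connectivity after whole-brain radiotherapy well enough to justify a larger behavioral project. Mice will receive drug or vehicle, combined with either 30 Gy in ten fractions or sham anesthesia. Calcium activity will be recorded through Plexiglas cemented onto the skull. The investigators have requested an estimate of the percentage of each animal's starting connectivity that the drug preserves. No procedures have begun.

We will replace that endpoint with a between-group comparison and implant windows only after irradiation ends. X-rays can degrade existing windows, lowering apparent connectivity and potentially hiding drug protection. Neither baselines nor shams share this damage.

Age-matched mice will be randomized to the four arms and imaged at matched window ages. Protection will equal the irradiated-minus-sham difference under memantine, less that difference under vehicle.

Window damage is weakly documented and unquantified. Restoring baselines would nevertheless require demonstrating equivalent optics in living irradiated and sham mice across the whole follow-up.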